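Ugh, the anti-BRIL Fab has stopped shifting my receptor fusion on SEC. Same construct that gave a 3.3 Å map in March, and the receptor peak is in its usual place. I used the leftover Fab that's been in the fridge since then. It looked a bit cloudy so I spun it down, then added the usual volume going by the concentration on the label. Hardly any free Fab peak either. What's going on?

Your Fab has most likely aggregated in the fridge, and you spun most of it out, so you added far less than the label implied. Fab that was soluble but inactive would still give a large free peak.

Measure the supernatant's A280 (about 1.4 for 1 mg/mL), checking 320 nm for scatter, and run a nonreducing gel for an intact band near 50 kDa.

Use a frozen aliquot or fresh prep, add a 1.5-fold molar excess by measured concentration, and incubate for an hour on ice. You should see both the shift and free Fab. If the leftovers are all you have, repurify by SEC and test a little first. Only suspect the receptor if fresh Fab also fails.

Next time, flash-freeze single-use aliquots and keep them at −80 °C.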